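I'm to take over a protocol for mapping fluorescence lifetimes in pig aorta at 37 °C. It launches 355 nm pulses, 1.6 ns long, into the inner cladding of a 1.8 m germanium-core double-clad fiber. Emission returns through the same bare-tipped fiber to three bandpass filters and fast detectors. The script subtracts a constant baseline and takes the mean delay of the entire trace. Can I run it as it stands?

What catches my eye is that the delivery optics are both illuminated and in view of the detector. Any material in that position can add its own light, and filters won't help if its colors match the target's. Cytometrists meet this with the inhibitor trans-Ned 19, whose glow enters the green reporter channel and makes negative cells look positive, quite reproducibly.

My equivalent of the drug is the fiber, which fluoresces in the tissue's bands. The script would include that light and report lifetimes that are too short, especially at dim spots. I could end up mapping brightness and calling it composition.

I might have guessed that the whole length glows, but with cladding launch the background comes mainly from the launch end, probably because light entering the core is quickly absorbed. It forms an early burst. The aorta's emission arrives one round trip later, about 18 ns here, and roughly 1.6 m can already give enough separation.

So I'll keep the probe and change the script. I'll compare saline with dye to locate the sample pulse, open a gate in the valley before its rising edge, and include five to seven lifetimes. I'll calibrate each channel's time zero with a known dye. Before using tissue, I need to see an unsaturated burst and a flat blank inside the gate.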